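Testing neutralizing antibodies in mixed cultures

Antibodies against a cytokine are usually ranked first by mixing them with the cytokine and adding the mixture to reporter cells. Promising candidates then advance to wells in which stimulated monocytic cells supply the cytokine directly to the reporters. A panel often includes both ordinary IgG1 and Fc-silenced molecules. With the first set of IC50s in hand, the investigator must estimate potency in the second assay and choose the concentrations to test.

The decisive detail is that cytokine now emerges continuously beside the cells that detect it. Antibody has lost the head start of premixing, and neutralization appears to become about ten times harder. Wild-type IgG1 can compensate by attaching to CD64 on the producers, so it stays near its soluble IC50. Silenced antibodies bear the full penalty. Treating them as the unchanged reference therefore underestimates both IC50s.

First measure each baseline by premixing with conditioned medium. Predict that value for wild-type IgG1 and 5-20 times that value for a silenced Fc. Begin twelve threefold dilutions about 100-fold above the largest prediction. Verify CD64 expression, add antibody with the stimulus, and read at the peak of an antibody-free time course. Fit four-parameter curves with both plateaus, average log IC50s, and report shifts from baseline together with ratios between antibodies.

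These expectations rest on one cytokine and one producer line, so check them with Fc swaps and CD64 blockade. Compensation requires Fc receptors and may weaken when human IgG is present.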